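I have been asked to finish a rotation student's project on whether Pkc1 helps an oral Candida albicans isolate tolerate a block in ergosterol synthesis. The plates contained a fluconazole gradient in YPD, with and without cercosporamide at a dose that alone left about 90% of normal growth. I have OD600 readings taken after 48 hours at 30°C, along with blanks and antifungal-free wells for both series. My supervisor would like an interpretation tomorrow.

My first question is whether this inhibitor suits this antifungal. Cercosporamide can mislead when the partner is terbinafine, where it can miss a real Pkc1 contribution and reportedly protects hypersensitive mutants. That pairing would send me to staurosporine. These plates contain fluconazole, however, which cercosporamide is known to enhance. The two antifungals act on the same pathway, but compatibility belongs to the particular pair of compounds. The student's relatively selective inhibitor was a sound choice, and I can analyze the plates as they stand.

I will subtract the blank and divide each reading by the blank-corrected antifungal-free control from its own series. Then I will find each MIC80, the lowest fluconazole concentration that cuts growth by 80%.

If cercosporamide lowers that value, I will report support for a Pkc1 contribution, with genetics needed for firm attribution. If it does not, I will ask for the routine activity control with micafungin before accepting the result. A true negative is possible, since isolates overexpressing Cdr1 can keep much of their fluconazole resistance under Pkc1 inhibition.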